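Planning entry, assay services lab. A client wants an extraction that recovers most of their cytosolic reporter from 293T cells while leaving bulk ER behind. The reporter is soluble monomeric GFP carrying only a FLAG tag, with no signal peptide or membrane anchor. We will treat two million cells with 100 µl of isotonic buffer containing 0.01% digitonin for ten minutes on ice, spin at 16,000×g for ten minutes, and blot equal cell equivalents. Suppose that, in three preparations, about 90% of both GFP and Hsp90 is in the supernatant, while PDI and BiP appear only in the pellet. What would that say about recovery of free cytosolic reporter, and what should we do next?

What we would have is the share of GFP blot signal that stays in the supernatant, and what the client wants is free cytosolic reporter separated from bulk ER. Those could come apart if the GFP pooled several populations, say a cytosolic one and another inside the secretory pathway. With no signal peptide or anchor, and only a FLAG tag, we have no reason to expect that. Some GFP will be in the nucleus, but a protein this small exchanges through nuclear pores, so it belongs to the same freely diffusing pool.

We should ask whether it could reach the supernatant for the wrong reason. If digitonin were opening the ER, soluble luminal proteins would escape, and both PDI and BiP stay in the pellet. If the spin were leaving much ER in suspension as sealed vesicles, those would carry the same markers into the supernatant. We can't exclude traces below detection, but the request concerns bulk ER.

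Incomplete permeabilization is also conceivable, since digitonin's effect depends on the amount per cell as well as its concentration. Here, though, Hsp90 is about 90% released, and if that much larger dimer gets out, GFP should have no difficulty. Their agreement suggests that the remaining tenth is mostly residual liquid in the pellet or a few unopened cells. Chasing it with more detergent would risk ER leakage for little gain.

As for the number itself, equal cell equivalents make the two fractions directly comparable, and three preparations show that the split is reproducible. Blot quantification is approximate, but an error of several points wouldn't change whether we have recovered most of the reporter.

We can be confident that this result means roughly 90% recovery of free cytosolic reporter, with bulk ER left in the pellet. We should adopt the extraction as written, process the client's samples and deliver the supernatants.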